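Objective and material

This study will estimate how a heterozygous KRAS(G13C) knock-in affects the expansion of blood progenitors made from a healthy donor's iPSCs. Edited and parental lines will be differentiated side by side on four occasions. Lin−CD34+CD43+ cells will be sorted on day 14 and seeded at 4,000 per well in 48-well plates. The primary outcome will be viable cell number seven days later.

Conditions and analysis

The genotype effect will be estimated separately in SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3, using IL-3 at 10 ng/ml and the others at 50 ng/ml. In the first medium, such mutant progenitors show more cycling and less death than isogenic wild type, while in IL-3 their yield falls below that of wild type. Rich medium alone would miss the advantage, and pooling media could cancel opposing effects.

For each differentiation and medium, we will calculate the log ratio of mutant to parental bead-calibrated counts, then report its mean and 95% confidence interval by medium. Cycling will be measured by EdU and DNA staining, and death by sub-G0/G1 fraction and Annexin V/7-AAD. BCL-xL will not serve as a survival endpoint, because it is elevated in surviving mutants even where there is no survival benefit.

Because results are mixed across laboratories, we will check the direction in this donor background. We expect a positive log ratio in SCF/FLT3L and a negative one when IL-3 is added. We will claim a reversal if that sign change recurs across differentiations, and otherwise state the observed direction for the tested media only.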